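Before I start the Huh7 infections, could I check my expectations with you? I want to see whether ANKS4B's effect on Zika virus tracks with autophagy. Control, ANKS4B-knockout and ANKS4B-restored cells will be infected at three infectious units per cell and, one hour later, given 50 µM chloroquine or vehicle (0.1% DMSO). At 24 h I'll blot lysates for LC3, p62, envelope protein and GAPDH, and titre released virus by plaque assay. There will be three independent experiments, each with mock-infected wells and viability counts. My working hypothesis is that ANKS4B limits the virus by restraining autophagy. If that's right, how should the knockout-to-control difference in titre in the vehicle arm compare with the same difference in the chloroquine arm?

Let's start with what a chloroquine experiment relies on: cells with working autophagic flux, and a readout that survives neutralising acidic compartments. Huh7 cells have the flux, but Zika also needs acidity for entry and maturation. Adding the drug at one hour spares much of the initial entry, yet 50 µM will probably still lower titres partly independently of autophagy. An equal fold reduction in every line leaves our knockout-to-control ratio unchanged, so this would erase the gap only if titres neared the detection limit or cells were dying. Our plaque and viability counts will reveal either.

We might also wonder whether 23 hours in DMSO shifts basal autophagy. At 0.1%, any effect should be small, and all three lines receive it. It would need to act strongly and differently by genotype to mislead us, so matching the solvent across arms is enough.

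If the hypothesis is right, we expect knockout titres to exceed controls in vehicle, and that fold difference to shrink towards one in chloroquine, with the knockout falling furthest and restored cells tracking controls. We should compare ratios, using LC3-II and p62 accumulation to confirm the block. That pattern would support autophagy dependence, although chloroquine alone cannot prove it.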